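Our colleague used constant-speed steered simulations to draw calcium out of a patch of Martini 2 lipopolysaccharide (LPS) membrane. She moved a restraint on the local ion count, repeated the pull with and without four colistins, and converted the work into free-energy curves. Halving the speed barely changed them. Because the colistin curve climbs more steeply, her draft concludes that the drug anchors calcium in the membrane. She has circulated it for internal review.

The conclusion needs evidence that both pulls pass through the same physical state. Martini 2 LPS headgroups and their water can solidify on losing calcium, and they do so sooner with colistin present. The extra work may come from dragging ions through an immobilized patch, possibly concealing a real loosening. Both speeds could produce that patch, so their agreement settles little.

She should restart from snapshots along each pull, hold the calcium count steady, and analyze an equal stretch of each run, such as one microsecond. Each needs separate time-averaged lateral maps of calcium, core sugars and headgroup water, plus the average lipid A phosphate RMSF, √⟨|x − ⟨x⟩|²⟩. An unrestrained, drug-free membrane supplies the reference. Water that sharpens from a haze into points, accompanied by falling RMSF, locates the onset.

Only portions preceding both onsets should be read as displacement costs. If the curves diverge as freezing begins, the draft must call the two contributions inseparable. Freezing is not a proven artifact, so matching atomistic simulations should test the sign.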